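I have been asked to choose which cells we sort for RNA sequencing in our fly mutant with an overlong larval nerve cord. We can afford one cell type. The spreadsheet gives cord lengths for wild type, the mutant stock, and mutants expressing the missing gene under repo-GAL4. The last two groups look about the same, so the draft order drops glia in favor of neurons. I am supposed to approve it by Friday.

I can't drop glia yet. The driver is a lethal insertion in repo, a gene glia need, and one copy can stretch an already long mutant cord by nearly half. Getting back to the plain mutant's length could therefore represent substantial rescue. Evidence for that enhancement comes from one background, so I need to check ours. I'll measure mutants carrying the same driver chromosome without the UAS transgene, then subtract the expressing group's mean from theirs. If the confidence interval lies above zero, glia remain candidates. The order waits for that cross.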